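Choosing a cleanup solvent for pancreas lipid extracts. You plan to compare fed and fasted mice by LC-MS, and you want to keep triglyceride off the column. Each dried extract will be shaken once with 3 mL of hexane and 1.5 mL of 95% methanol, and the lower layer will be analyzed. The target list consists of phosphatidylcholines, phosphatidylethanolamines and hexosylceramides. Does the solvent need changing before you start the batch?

Check the target list first. Water in the methanol is a problem when you measure ceramides themselves. In a single 2:1 hexane/methanol partition of mouse pancreas extract, their signal in the methanol layer falls by about a quarter at 2% water and by more than half at 5%, compared with anhydrous methanol. Your list has only major phospholipids and hexosylceramides. Despite the similar name, hexosylceramides stay mostly in the methanol at up to 5% water, as those phospholipids do. Keep the 95% methanol and run the batch as planned.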